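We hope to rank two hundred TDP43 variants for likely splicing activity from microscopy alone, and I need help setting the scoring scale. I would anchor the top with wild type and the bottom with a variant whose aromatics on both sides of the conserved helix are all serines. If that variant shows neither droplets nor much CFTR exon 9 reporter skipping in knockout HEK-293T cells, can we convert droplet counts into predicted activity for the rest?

No, because those anchors would make droplets look necessary. Replacing all the flanking aromatics severely impairs this reporter, at least partly because two tryptophans contribute separately from droplet formation. Replacing only the phenylalanines with serine blocks visible condensation yet largely preserves splicing in these cells, so your scale would call an active protein dead. Make that your noncondensing reference, keeping the tryptophans, tyrosine and helix. Then rank the variants by measured splicing in knockout cells, at expression matched to wild type, assaying endogenous targets such as ATG4B alongside the reporter.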